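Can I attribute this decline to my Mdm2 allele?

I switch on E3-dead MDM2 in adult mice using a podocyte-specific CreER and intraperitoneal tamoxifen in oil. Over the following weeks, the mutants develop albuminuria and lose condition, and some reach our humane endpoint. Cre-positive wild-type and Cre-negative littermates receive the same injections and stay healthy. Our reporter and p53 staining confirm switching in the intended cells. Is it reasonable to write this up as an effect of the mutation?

Yes, your design supports that reading. The injection route becomes a concern when a body-wide driver activates this allele in the intestine. There, p53 accumulates just as tamoxifen and oil arrive in the abdomen, and the combination can cause diarrhea and severe weight loss in mutants alone. Matched controls miss that interaction, and one would repeat the doses subcutaneously before declaring the genotype lethal.

Your driver, however, is restricted to podocytes. The gut of your mutants retains working MDM2 and has no more reason to react to the injection than the gut of your controls. Albuminuria also points to the cells you targeted. You can keep your intraperitoneal schedule and need not spend animals on a second route.

Proceed with the ordinary analysis. Compare urinary albumin-to-creatinine ratios, glomerular histology and time to endpoint across genotypes. Use the Cre-positive wild-type group to account for Cre and tamoxifen effects, and report the recombination efficiency, dose and route. Frame the conclusion as a consequence of losing MDM2 ligase activity in podocytes.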